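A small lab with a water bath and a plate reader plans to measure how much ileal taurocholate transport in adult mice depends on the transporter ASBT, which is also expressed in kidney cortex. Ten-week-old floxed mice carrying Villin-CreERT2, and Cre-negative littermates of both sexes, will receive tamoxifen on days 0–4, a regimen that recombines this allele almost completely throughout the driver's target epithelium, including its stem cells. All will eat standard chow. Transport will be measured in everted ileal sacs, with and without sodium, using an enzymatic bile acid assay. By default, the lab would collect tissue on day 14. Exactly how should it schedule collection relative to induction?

Your schedule has to allow for loss of ASBT protein, which lags behind loss of the gene. In a slowly renewing tissue that could take weeks, but mouse ileal villus cells are replaced in roughly three to five days. Day 14 falls ten days after the last dose, allowing at least two rounds of replacement. Because your regimen also recombines the stem cells almost completely, the new enterocytes will lack ASBT, and substantial repopulation by cells that escaped deletion is unlikely.

Tamoxifen can disturb the intestine and bile acid metabolism, which might suggest waiting longer. However, ten days should let the acute effects largely subside, and your Cre-negative littermates receive the same doses. Waiting would also prolong bile acid malabsorption and the adaptation to it. Some increase in hepatic synthesis will already have occurred by day 14, but you supply the taurocholate to an isolated sac, so the animal's pool does not set the substrate concentration. For the same reason, renal ASBT cannot contribute to the measured transport, whether or not the driver touches it.

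The enzymatic assay will detect endogenous bile acids as well as your taurocholate, and their carryover may differ between genotypes. Ordinary rinsing and the comparison with and without sodium in each mouse should remove most of that contribution, and another collection day would not remove the rest.

That leaves timing within the day. Bile acid handling follows feeding and the light cycle, and everted sacs deteriorate quickly, so a small lab should not have tissue queuing for the water bath.

I see little risk in your default, so collect on day 14, counting the first dose as day 0. Use the same two- to three-hour window of the light cycle, alternating genotypes within each sex and running each mouse's sacs immediately. If the cohort will not fit that window, stagger induction by litter so that every mouse is still collected on its own day 14.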